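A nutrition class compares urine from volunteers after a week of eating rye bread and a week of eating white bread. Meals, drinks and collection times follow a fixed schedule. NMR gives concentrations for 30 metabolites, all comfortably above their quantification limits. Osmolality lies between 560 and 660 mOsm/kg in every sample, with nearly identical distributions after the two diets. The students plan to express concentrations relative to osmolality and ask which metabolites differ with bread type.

Osmolality is practically the same after both diets, and that detail guides all three answers.

**1. When can dividing by osmolality create a false difference?**

It happens when one group has more dilute urine and a reported value does not fall with dilution. Background noise or a constant entered for a nondetect then gets a smaller denominator in that group and looks elevated. In such designs, analysts must first verify quantification in the weakest urine and check that raw concentrations follow osmolality.

**2. Could that explain a difference between these breads?**

It could not do so to any meaningful degree. The false fold change equals the ratio of the osmolalities being compared, which here is about one. Every metabolite is also well measured, so there is no reason to discard any on these grounds.

**3. How should the students proceed?**

They should follow their plan. They divide each concentration in µmol/L by osmolality in mOsm/kg, take logarithms, and compare diets within each volunteer. They then report fold changes with confidence intervals, allowing for multiple testing.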